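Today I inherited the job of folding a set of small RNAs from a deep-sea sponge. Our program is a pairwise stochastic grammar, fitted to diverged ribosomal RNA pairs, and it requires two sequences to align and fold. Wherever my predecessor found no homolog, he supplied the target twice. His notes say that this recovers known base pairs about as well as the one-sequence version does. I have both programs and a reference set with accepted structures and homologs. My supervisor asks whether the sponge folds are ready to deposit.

Equal recovery only tells me about sensitivity, and I would see it even if these folds were padded with false pairs. A model fitted to diverged sequences can come to treat an unchanged position as evidence of a stem. With the target supplied twice, nothing changes anywhere, so loops get that credit too. Positive predictive value (PPV) could be something approaching ten points worse without his check showing anything.

I need a fair comparison, so I will fit both grammars to the same structures. Then I will run each reference RNA singly, doubled, and alongside a diverged relative, always marking just the target's pairs.

For each condition I want sensitivity, which is correct over reference pairs, and PPV, which is correct over predicted pairs. The first divided by the second tells me how many pairs are predicted for each real one. If doubling pushes that up and leaves sensitivity where it was, we are overcalling. If sensitivity collapses, I should go looking for a bug.

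The emission parameters offer another clue. I will work out P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. Anything over one hints that sameness pulls bases into pairs, although the transitions have a say as well.

These checks are worth doing because the effect is not established across grammars or for long RNAs, and the conservation account is a likely explanation rather than a tested one.

For the deposit, I will search again for partners at roughly 55–80% identity, which should improve both measures substantially. Grouping the reference cases by identity will show where our model benefits. Above 90% I expect little extra sensitivity, and PPV might suffer, though that is extrapolation. Any RNA still without a partner gets the one-sequence fold, with its doubled run retained only as a control. I will tell my supervisor that the doubled entries need redoing first.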